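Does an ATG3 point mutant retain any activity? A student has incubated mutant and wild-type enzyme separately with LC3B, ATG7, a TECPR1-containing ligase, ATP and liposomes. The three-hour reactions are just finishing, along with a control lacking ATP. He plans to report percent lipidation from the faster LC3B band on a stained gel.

**Why must he pellet the liposomes before adding sample buffer?**

ATG7 makes soluble AMPylated LC3B, which can co-migrate with lipidated LC3B and make a dead mutant look active. Spinning at roughly 180,000 × g for 30 minutes separates them.

**How should he quantify lipidation?**

He should load equal proportions of pellet and supernatant, divide the fast pellet band by all LC3B in both lanes, and multiply by 100.

**Which control is missing?**

He needs a reaction without ATG3, where AMPylation continues but conjugation cannot. Leaving out ATP abolishes both, concealing the problem.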